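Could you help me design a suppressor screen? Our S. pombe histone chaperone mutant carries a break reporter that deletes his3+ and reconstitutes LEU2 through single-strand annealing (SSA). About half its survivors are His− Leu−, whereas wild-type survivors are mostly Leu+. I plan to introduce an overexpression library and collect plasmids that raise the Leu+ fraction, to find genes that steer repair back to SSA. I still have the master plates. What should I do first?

First establish whether repair ever left SSA. Colonies with a correct product can fail on selective replicas, so your screen might merely recover plasmids that improve growth or LEU2 expression.

Sequence junctions from at least 10–20 double negatives per strain, taken from the nonselective masters, alongside parental and Leu+ controls. Full-length LEU2 without the intervening segment identifies SSA. Accept end joining only where you read its junction, and leave failed amplifications uncalled.

With f as the fraction showing SSA, calculate (His− Leu+ + f × His− Leu−) / total colonies. Adjust for uninduced background and put binomial limits on f. The precedent is slim, so let your own value decide.

If sequencing matches the phenotypes, proceed with the screen. If f approaches 1, survivors already use SSA, and you should look for rescue of survival or speed instead.

Test speed by junction qPCR over time, normalized to each strain's late sample. Run break-site qPCR against an uncut locus too, since a plasmid that accelerates cutting could resemble a repair suppressor.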